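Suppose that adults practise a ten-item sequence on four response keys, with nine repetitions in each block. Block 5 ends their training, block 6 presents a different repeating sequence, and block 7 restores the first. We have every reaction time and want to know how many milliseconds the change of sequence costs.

Let trained reaction time be B and initial disruption D. Adaptation begins within two or three repetitions, so block 6 averages B + D − A, where A is the average saving. Readjustment makes block 7 average B + R. Ignoring drift, the usual contrast is

(B + D − A) − (2B + R)/2 = D − A − R/2.

Both terms shrink it. Therefore estimate D as median correct time in block 6's first two repetitions minus block 5's last two, skipping unpredictable opening trials. Plot every repetition to assess A and R separately and check this unvalidated window.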